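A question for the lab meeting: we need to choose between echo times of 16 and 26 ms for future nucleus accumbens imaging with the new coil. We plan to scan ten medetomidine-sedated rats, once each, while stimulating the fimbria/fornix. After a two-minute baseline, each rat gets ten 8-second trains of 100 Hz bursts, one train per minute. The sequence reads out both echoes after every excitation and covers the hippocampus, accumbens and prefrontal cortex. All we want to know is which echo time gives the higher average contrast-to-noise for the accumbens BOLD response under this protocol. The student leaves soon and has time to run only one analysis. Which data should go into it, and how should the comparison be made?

Both echoes follow every excitation, so the 16 and 26 ms series contain the same neural events, sedation depth and movement. Each rat therefore supplies a matched comparison, and there are ten independent units, however many trains are delivered.

Averaging over trains is easiest to interpret when each train evokes roughly the same response. Bursts at 100 Hz into the fimbria/fornix may not do that. An early train could provoke an afterdischarge, and later responses could shrink or grow. That would matter for describing accumbens physiology, but both echoes see any such change, and the target is the average under this very protocol. Dropping the first train, or keeping only the strong responses, would answer a different question. Drifting sedation is shared in the same way.

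The expectation that contrast peaks when echo time matches T2* assumes noise that is independent of echo time. Physiological fluctuations and susceptibility losses in the ventral brain could both move the optimum. Those effects belong in the result, so I would not discard voxels because they darken at 26 ms. The hippocampus and prefrontal cortex have their own relaxation and coil sensitivity and cannot settle the choice for the accumbens.

The noise estimate could mislead, though. If responses vary between trains, residuals from a fixed response model will contain real BOLD signal, probably more at the longer echo. The gaps between trains may also contain lingering responses. The two-minute baseline avoids both problems.

I would use all ten trains from all ten rats, at both echoes, in one paired analysis. For each rat and echo, divide the mean accumbens signal change, taken in a fixed response window relative to the seconds before each train, by the standard deviation of the detrended initial baseline. Report the mean of the ten within-rat differences with its paired t confidence interval, and choose the echo it favours. The one precaution is to apply an identical anatomical mask and motion correction to both echoes. I am confident the comparison is fair, although the difference may prove small.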